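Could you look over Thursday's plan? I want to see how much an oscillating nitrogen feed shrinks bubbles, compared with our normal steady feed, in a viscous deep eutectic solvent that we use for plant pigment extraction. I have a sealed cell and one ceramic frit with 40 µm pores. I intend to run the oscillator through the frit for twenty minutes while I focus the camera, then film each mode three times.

Focus under steady flow instead. In sealed cells of viscous imidazolium liquids with 20 µm alumina, steady bubbles can come out smaller after oscillation, masking half or more of the difference. That is a risk for your solvent and frit, though not a certainty.

Start clean and dry, let the size stabilize, and film all steady baselines. Then oscillate at matched outlet flow and compare against those films. Report later steady footage separately, with the time since switching. Between repeats, drain, clean and dry completely, and continue only once the original baseline is back.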